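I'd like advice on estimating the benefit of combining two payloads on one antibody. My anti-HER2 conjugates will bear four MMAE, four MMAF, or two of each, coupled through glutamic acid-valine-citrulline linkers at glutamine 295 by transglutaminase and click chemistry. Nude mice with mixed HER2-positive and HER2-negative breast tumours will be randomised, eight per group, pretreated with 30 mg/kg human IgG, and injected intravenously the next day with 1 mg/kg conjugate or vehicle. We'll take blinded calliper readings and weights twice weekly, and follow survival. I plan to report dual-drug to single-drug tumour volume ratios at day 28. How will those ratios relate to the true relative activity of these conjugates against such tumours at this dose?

Valine-citrulline linkers rely on staying intact in plasma until they reach a lysosome. That holds well in humans, but mouse plasma contains the carboxylesterase Ces1c, which cleaves the conventional version. Substantial loss over the first few days would distort your comparison, since released MMAE and MMAF behave differently. Your linker, however, has the extra glutamic acid that strongly suppresses this cleavage while preserving lysosomal processing. The transglutaminase and click linkages are also stable, and all three conjugates share the site and loading, so premature shedding should be minor.

Xenograft comparisons also assume that the antibody circulates long enough to reach the tumour. Immunodeficient mice with little endogenous IgG can clear small antibody doses quickly through Fc receptors. Your IgG pretreatment reduces that uptake, does not compete for HER2, and is far below the roughly gram-per-kilogram doses used to saturate FcRn recycling.

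Finally, callipers measure total burden and cannot distinguish your two cell populations. MMAF should mainly kill HER2-positive cells, whereas MMAE can also reach negative neighbours. Outgrowth of negative cells is therefore part of the true performance against these tumours, and the volumes should capture it. It would bias the ratio only if mice reached humane endpoints before day 28 and you averaged the survivors. In that event, use the last day with complete groups alongside survival.

Your ratios should be a fair estimate of relative tumour control at 1 mg/kg in this model, with no substantial built-in bias towards any conjugate. Report the dual conjugate against each single-drug conjugate separately. Values below one against both would show a benefit from mixing payloads at equal total loading, although they would not be fold differences in potency or proof of synergy.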